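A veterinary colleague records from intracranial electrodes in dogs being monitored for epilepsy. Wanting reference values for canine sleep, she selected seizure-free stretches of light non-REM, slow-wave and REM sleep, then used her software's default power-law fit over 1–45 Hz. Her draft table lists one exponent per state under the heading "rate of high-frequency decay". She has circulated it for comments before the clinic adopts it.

Adopted as it stands, the table could report different decay rates when what differs is the frequency at which decay begins. A single power law blends any low-frequency plateau with the descent that follows, so a shorter plateau yields a larger exponent.

In people with implanted electrodes, that turning point, the knee, seems to carry the sleep-stage effect. It is lowest in deep sleep, while the exponent beyond it hardly changes between sleep stages. Support for this is limited even in humans, so she must check it in dogs.

She should look for a bend on log-log plots, then fit log10 P(f) = b − log10(k + f^χ), with peaks, alongside her default model. For each state, she should prefer the lower BIC, calculated as N·ln(MSE) + p·ln(N) for N frequency bins and p parameters, including three per peak.

If the knee model wins, she should tabulate k^(1/χ) with both exponents, marking knees outside 1–45 Hz. If χ also proves similar across states, knee frequency should be the clinic's main reference value.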